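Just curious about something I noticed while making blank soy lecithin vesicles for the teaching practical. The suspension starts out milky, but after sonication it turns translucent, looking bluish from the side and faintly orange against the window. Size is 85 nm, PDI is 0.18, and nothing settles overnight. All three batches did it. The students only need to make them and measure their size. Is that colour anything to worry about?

No, that colour is just what small vesicles should give you. The large, multilayered ones you start with scatter all colours strongly, so they look milky. At 85 nm they scatter much less, and favour blue light. You see that scattered blue from the side, while light coming straight through from the window has lost some blue and looks orange.

A PDI of 0.18 is good for sonicated lecithin, and with three matching batches and no settling, the preparation is ready for the class.

Keep a little unsonicated suspension for comparison and let the students shine a phone torch through both. They can see that sonication has worked before measuring anything, using essentially the same physics that makes the sky blue and sunsets orange.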